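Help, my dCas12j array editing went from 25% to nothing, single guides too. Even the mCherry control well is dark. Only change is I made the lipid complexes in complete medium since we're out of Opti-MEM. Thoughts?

The complete medium is almost certainly the culprit. Serum interferes with complex formation for most lipid reagents, and a dark mCherry well means delivery failed, so there's no reason to redesign your guides.

Make the complexes in plain DMEM without serum or antibiotics. Once formed, they can go onto cells in complete medium. Use your usual amounts, or try this for one well of a 24-well plate with Lipofectamine 3000:

- Start with freshly plated cells at 70 to 80% confluence.
- Dilute 500 ng DNA in 25 µL DMEM, then add 1 µL P3000.
- Dilute 1.5 µL lipid in another 25 µL DMEM.
- Combine, wait 10 to 15 minutes at room temperature, and add dropwise.

Repeat the array and one reliable single guide, alongside mCherry complexed in each medium. Red cells at 24 hours in only the serum-free condition confirm the diagnosis, and you can harvest the editing wells at your usual time.

If both stay dark, check the microscope with a known fluorescent sample, then borrow some Opti-MEM and a fresh tube of lipid, especially if yours might have frozen. Skip any further sequencing until mCherry is back.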